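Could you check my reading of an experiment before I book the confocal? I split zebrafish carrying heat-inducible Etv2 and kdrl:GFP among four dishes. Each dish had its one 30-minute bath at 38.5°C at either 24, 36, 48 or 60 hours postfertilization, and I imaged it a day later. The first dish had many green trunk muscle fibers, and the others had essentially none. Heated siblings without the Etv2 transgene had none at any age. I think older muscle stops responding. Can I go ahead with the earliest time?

A pattern like this arises when a tissue loses its ability to change fate as it matures. Fast muscle answers to Etv2 at roughly 22 to 30 hours, and only your first dish was heated within that span.

An empty trunk would be harder to interpret if the same embryos had been heated at all four ages. Etv2 normally acts briefly, and inducing it every 12 hours can wipe out the kdrl:GFP response that the first shock would have produced. Each of your dishes went into the bath once, however, so there was no earlier response to erase. Your reading stands.

Go ahead with 30 minutes at 38.5°C at 24 hours. Stage the embryos by morphology, and keep the heated siblings as controls. Book the confocal to begin a little before 32 hours, since GFP appears about 8 hours after induction, and image again at 72 hours. Record native vessels and general health as usual. If you want a sharper age limit, heat fresh dishes at two-hour steps from 22 to 36 hours, one age per dish.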